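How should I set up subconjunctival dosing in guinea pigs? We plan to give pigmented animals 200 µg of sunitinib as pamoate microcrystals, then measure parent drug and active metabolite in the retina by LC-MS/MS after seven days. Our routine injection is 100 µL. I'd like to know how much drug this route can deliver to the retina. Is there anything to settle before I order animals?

Retinal levels from these crystals depend on the volume injected, even when the dose is identical. In albino rats and rabbits, 5 µL gives roughly 5 to 20 times the one-week level of a much larger bleb. Your routine injection could therefore badly understate what the route can deliver. The effect isn't established in guinea pigs or pigmented eyes, so compare volumes first.

Give several animals 5 µL and several 100 µL, with identical drug and excipient masses. Crystals with 50% loading fit your dose into 5 µL at 80 mg/mL solids. Suspend them just before use and confirm that equal doses leave the needle. Swab the injection sites, assay the swabs, and collect retinas on day 7.

Substantial drug on a swab shows leakage and calls for less volume or better sealing. Clean swabs argue against immediate leakage, but they don't prove that conjunctival vessels removed the drug, which remains only a possibility.

If retinal levels match with little scatter, keep the convenient volume. If one is clearly higher, adopt it.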